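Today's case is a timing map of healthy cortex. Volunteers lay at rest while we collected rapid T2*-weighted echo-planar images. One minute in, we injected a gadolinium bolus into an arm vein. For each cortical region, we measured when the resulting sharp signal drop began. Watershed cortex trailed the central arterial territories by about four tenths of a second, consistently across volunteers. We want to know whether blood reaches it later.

Now, when would we distrust that reading? We would distrust it if these were spontaneous BOLD fluctuations. Those depend on local vessels responding to a trigger, and differences in response speed most likely outweigh differences in arrival. A synchronous trigger can then mimic a wave, and because network signals carry the delays too, global signal removal does not cure it. That account has mixed support, so with spontaneous data you would check whether a wide-field checkerboard reproduces the lags.

But look at what we timed. We injected a tracer, and the signal falls because that tracer has physically entered the tissue's vessels. No vessel has to dilate in response to anything, so the response delay does not enter this measurement.

We therefore proceed in the ordinary way. Convert the signal to a relative concentration curve using −ln[S(t)/S₀]/TE, where S₀ is baseline signal and TE is echo time. Fit the onset, subtract the onset in a feeding artery, and compare regions, confirming that the difference exceeds the fitting uncertainty. If it does, report that blood arrives later in watershed cortex.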